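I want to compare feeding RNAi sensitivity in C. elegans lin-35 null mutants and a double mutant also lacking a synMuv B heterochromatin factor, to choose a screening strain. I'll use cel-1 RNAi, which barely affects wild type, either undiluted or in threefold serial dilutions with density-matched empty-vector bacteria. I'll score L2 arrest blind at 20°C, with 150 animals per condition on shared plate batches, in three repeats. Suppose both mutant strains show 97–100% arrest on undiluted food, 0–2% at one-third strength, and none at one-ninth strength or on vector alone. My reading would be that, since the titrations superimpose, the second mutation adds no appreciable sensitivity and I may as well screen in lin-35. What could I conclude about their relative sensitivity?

Blind scoring, shared plates and matched bacterial density make the comparison fair, and the absence of arrest on vector rules out appreciable background arrest. With 450 animals per condition across repeats, counting error is also small.

The remaining issue is whether these doses could reveal a difference. Undiluted food puts both strains at the ceiling, while one-third and one-ninth strength put both at the floor. Essentially the whole transition therefore falls between two adjacent doses, where neither curve has been measured.

Suppose, for illustration, that half the double mutants arrest at 0.45 strength and half the lin-35 animals at 0.75. With sufficiently steep responses, both would give exactly the stated results despite a 1.7-fold difference in sensitivity. Such steepness is plausible, since arrest already rises from almost none to almost complete within one dilution step. At 0.6 strength, most double mutants would then arrest while most lin-35 animals would develop. For a screening clone near its threshold, that could separate a hit from a miss. More repeats at the original doses would not resolve it.

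The supported conclusion is that both strains reach half-maximal arrest between one-third and full strength, so their sensitivities to cel-1 RNAi differ by less than about threefold. Equal sensitivity and a useful advantage both remain possible.

Before choosing the strain, compare the two side by side at about 0.33, 0.4, 0.48, 0.58, 0.69, 0.83 and full strength, and estimate the ratio of doses giving 50% arrest. Screen in lin-35 if the curves still coincide where arrest is partial, and favour the double mutant if it reproducibly responds at lower doses.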